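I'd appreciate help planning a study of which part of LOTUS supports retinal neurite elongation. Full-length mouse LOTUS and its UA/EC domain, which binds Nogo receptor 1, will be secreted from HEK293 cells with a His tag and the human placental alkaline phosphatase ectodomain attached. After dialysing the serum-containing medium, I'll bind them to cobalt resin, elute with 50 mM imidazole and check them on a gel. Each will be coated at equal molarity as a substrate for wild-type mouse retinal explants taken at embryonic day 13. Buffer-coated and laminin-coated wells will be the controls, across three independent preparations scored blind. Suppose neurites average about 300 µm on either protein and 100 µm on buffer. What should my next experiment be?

If I imagine wrongly crediting this growth to LOTUS, I have to look for something both protein coatings share that buffer and laminin wells lack. The obvious candidate is the His-tagged alkaline phosphatase, which makes up much of each fusion. Could it support growth by itself? It would have to add about 200 µm, tripling neurite length. Embryonic retinal axons generally need a ligand for integrins or adhesion molecules to do that, and placental alkaline phosphatase is a standard fusion partner because it binds tissue so little. A short His tag is also a poor substitute for polylysine. I could believe a small adhesive effect, but hardly the whole difference.

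Next I work back to the purification. Serum contains fibronectin and vitronectin, and HEK293 cells secrete some matrix, so a contaminant could follow both proteins through all three preparations. However, cobalt is fairly selective, and the main serum proteins that carry over are poor growth substrates. If the gel shows predominantly the fusion, a trace contaminant would have to compete with it for the surface and still drive strong growth. That seems unlikely, although I would take prominent extra bands seriously. Tag-only protein purified in the same way would cover both possibilities, and it can simply accompany the next experiment.

I would therefore read the result as UA/EC being sufficient for the elongation activity, and next ask whether that activity needs Nogo receptor 1, since binding the receptor doesn't establish that it carries the growth signal. I would plate E13 explants from Ngr1-knockout embryos and wild-type littermates on full-length LOTUS, UA/EC, tag alone, buffer and laminin. If knockout neurites fall towards 100 µm on both fusions but grow normally on laminin, the receptor is required. If they stay near 300 µm, I would search for another UA/EC binding partner. I lean towards that second outcome, because LOTUS antagonises this receptor and these cultures contain no myelin and no added inhibitor for it to counteract.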